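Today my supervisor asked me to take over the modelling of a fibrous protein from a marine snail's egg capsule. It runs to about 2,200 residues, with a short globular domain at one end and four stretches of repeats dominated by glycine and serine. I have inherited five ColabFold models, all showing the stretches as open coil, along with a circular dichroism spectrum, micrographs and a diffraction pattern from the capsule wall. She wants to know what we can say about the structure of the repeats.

I first need to know what information those models had. ColabFold searches with MMseqs2, which can align a globular domain and pass over neighbouring repeats, probably because their composition is biased. Coil is the usual result, and five models fed the same alignment would all share the problem. I will count non-gap sequences in each column. Deep coverage would mean little to gain, whereas shallow coverage calls for another search.

For that, I will make fragments of less than about 1,000 residues, preserving whole domains. I must not mask the repeats, or I will lose the same information again.

The step that matters most is running Jackhmmer on each fragment against UniRef90, small BFD and MGnify and merging the hits. It can uncover hundreds of times more sequences. My starting filters will be at least 50% query coverage and 20% identity, which are workable but not known to be best. I will overlay the two depth profiles to see whether the repeats themselves gained, and loosen the coverage filter if the short end domain loses its homologues.

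Then I will predict five models with eight ensemble passes, remembering that these resample the alignment and are not recycles, and relax them with Amber. I will compare topology among models, independent runs and all four stretches. My report will give depth and pLDDT for every domain under both searches.

If coil turns into a recurring fold, I will say that the prediction depends on the alignment. A pLDDT near 50 still permits a hypothesis about topology, though not about atomic detail. The evidence behind this approach is thin, the new hits might match only in composition, and AlphaFold2 sometimes invents solenoids. The repeats may also truly be disordered.

Finally, I need tests on the assembled material. I will simulate diffraction for comparison with the capsule pattern and check dimensions against the micrographs. If NMR becomes possible, I will compare chemical shifts and check interstrand distances against NOE contacts. Circular dichroism alone will not settle it, since polyglycine-II and polyproline-II can both look like disorder.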